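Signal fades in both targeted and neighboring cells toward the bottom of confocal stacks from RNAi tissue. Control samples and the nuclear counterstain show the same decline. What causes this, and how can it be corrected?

This is depth-dependent optical loss, caused by scattering and by spherical aberration from refractive index mismatch. Because the controls and counterstain fade too, it isn't an RNAi effect. Bleaching during the scan can contribute, so image a fresh field from bottom to top. If the deep planes are still dimmest, depth is the cause, whereas a gradient that reverses indicates bleaching.

1. Match the objective to the mountant. Use glycerol or silicone immersion for glycerol-based media, water for aqueous samples, or a mountant near index 1.52 for oil. Use a #1.5 coverslip and adjust any correction collar.

2. Mount the region of interest close to the coverslip, and let the tissue equilibrate in mountant overnight. Consider clearing or two-photon imaging for tissue thicker than about 100 micrometers.

3. Ramp laser power with depth, setting the ramp on a control and applying it unchanged to every sample without saturating.

4. If bleaching contributes, lower the power and averaging, and use fresh antifade.

Your existing stacks are probably still usable. Subtract background, then express each targeted cell's signal relative to untargeted neighbors in the same plane, excluding depths where signal approaches noise. This is safer than normalizing to the counterstain, since different wavelengths fade at different rates. The same ratio in control tissue should stay flat with depth. If the RNAi is Gal4-driven, first check that those neighbors match the same cell type in controls at equal depth, since knockdown can extend beyond the visible reporter.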